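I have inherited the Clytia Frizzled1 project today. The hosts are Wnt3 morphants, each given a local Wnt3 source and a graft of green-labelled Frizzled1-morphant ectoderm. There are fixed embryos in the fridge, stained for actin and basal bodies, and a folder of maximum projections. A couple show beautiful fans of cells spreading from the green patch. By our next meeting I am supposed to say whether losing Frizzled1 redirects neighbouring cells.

Ordinarily I would measure every surviving graft and blame any turning on the morpholino. The flaw is that a graft which never settled into the sheet can act as an aboral pole on its own, with host cells passing the new direction far outwards. My fans could be exactly that, and projections will not show a bump.

So shape comes first. I will mount the embryos without squashing them and collect actin stacks deep enough for side views. Ungrafted epithelium will give me normal height and elongation. Using coded files with the basal bodies switched off, I will flag anything raised, arranged as a rosette, or smoothly encircled by stretched host and donor cells. Only flush, unflagged grafts get a say about Frizzled1.

I also need grafts identical except for the knockdown, and plenty of them, because a few could miss an occasional failure. I will analyse flagged grafts separately and give their frequency per treatment, since the morpholino might hinder healing.

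Next I will log each distance to the Wnt3 source. Close to it, even core polarity knockdowns can show no reversal, so a negative there tells me nothing.

Then I can calculate atan2(Δy, Δx) from apical centroid to basal body, which should point orally. Offsets under 1 µm get tallied as unpolarised. I will compare circular means and spreads for the graft and its oral, lateral and aboral surroundings, counting each embryo once.

A radial field running smoothly across the border, with aboral sides facing inwards, would suggest the artefact. A detour with aboral reversal and normal oral and lateral neighbours would resemble Strabismus or Flamingo loss. Both reverse cells behind the patch, so I need the flanks.

The evidence for these patterns is slim, and strain is only a suspected cause. A pole unique to well-integrated knockdowns might be real. I will check by injecting morpholino and tracer into one blastomere around the 16-cell stage and examining flat tissue.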